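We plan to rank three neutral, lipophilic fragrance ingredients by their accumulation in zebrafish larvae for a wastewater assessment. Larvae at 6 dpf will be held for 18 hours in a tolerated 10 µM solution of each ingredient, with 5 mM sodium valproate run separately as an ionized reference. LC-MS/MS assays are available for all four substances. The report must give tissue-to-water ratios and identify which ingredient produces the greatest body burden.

Rankings will be made separately at each sampling time. A single overnight ratio would be adequate if every substance rose to a plateau and stayed there. However, these larvae have active livers and kidneys, and their uptake and clearance may change, so a late sample can miss the greatest burden.

1. Collect each substance's series at 5 and 30 minutes and at 1, 3, 8 and 18 hours. Use no fewer than six larvae per sample, and perform three runs on separate days.
2. Treat the first run as a check on expectations. The valproate reference may follow roughly 1 : 3 : 1 at five minutes, one hour and eighteen hours, staying around 1–3% of the water level. This expectation rests on thin evidence and does not hold in every laboratory. The fragrances may reach much higher fractions and may decline little or keep rising.
3. Prepare calibrators in larval homogenate, covering 0.1–10% of the bath for valproate and extending past 100% for the fragrances. Multiply tissue concentration by pooled mass / extract volume to find the corresponding vial concentration. Retain the lowest standards for the final samples.
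4. Rinse all pools in 1% bovine serum albumin for 15 seconds. Include a dip-and-wash control for each substance so that surface residue is not counted as uptake.
5. Divide ng/g by molecular weight to obtain µM, taking tissue density as 1 g/mL. Divide again by the measured water concentration to obtain the ratio.
6. Report the highest observed ratio, its time and the 18-hour ratio, noting any change in rank. Describe a ratio as steady state only when successive late values agree.
7. Investigate any decrease by assaying the remaining water, reading its pH, scoring larval condition and searching for metabolites. Loss from the water or toxicity could otherwise be mistaken for metabolic clearance.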